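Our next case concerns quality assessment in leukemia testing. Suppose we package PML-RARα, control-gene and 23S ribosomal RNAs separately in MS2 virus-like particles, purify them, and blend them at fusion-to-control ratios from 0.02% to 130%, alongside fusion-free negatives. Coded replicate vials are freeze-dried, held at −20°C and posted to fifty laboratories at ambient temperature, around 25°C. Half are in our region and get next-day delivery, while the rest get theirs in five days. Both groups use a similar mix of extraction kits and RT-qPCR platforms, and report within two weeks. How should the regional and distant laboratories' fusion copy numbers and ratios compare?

Let's follow one PML-RARα RNA molecule on its journey. It starts inside an MS2 protein shell, which keeps RNases out. During freeze-drying it loses most of the water and mobility that backbone cleavage needs, and at −20°C very little happens to it. Some particles may be damaged by drying, but that occurs before the vials are assigned a destination, so both groups inherit the same loss.

Now we post it. Could four extra days at 25°C cause decay that we would blame on the distant laboratories? Our molecule warms up, but it remains dry, sealed and encapsidated. To shift the result by even one cycle, half the copies would have to become unrecoverable or break within the short stretch that RT-qPCR reads. MS2 particles generally tolerate days at room temperature even in liquid, so any loss from a dry vial should be far smaller than the differences between laboratories. The control RNA sits in separate but equivalent shells, so a slight shared loss would also largely cancel in the ratio.

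On arrival, our molecule waits, is rehydrated while still protected, and finally leaves its shell in lysis buffer that inactivates RNases. Its real hazards come next, in incomplete extraction and reverse transcription. Those steps, together with local calibration, can shift reported copies severalfold. However, they would separate our groups only if the methods differed by region, and we have a similar mix in both.

We should therefore expect comparable fusion copy numbers and ratios from regional and distant laboratories, with no meaningful penalty for five-day delivery. Individual laboratories will scatter, usually more in copies than in ratios, and the 0.02% sample will show the poorest precision and any occasional misses in both groups. Negatives should remain fusion-negative. If a laboratory is consistently off, we should look first at its extraction, assay and calibration.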